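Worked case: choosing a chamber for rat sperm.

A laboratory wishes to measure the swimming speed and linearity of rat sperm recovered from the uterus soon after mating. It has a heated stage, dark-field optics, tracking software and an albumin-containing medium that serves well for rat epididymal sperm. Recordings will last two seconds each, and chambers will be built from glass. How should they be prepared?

Begin by asking what the medium's good record actually covers. It was earned with cells collected before exposure to another body fluid. Such exposure can change a cell's surface, so an additive that once prevented adhesion may no longer do so, and trapped cells then enter the data as sluggish ones.

The fluid here is accessory gland secretion. If it makes rat sperm adhesive, straight-line velocity and linearity will both be underestimated.

For rats this is only a suspicion. In mice, however, albumin keeps most epididymal sperm free while most fresh ejaculated sperm stick to glass by their heads, probably owing to those secretions. The surface must therefore be tested with the ejaculated cells themselves. Build one bare chamber and one lined on both faces with 0.5–1% agarose, dried and then rehydrated. Load both from one fresh flush, and score motile sperm as free, intermittently attached or continuously attached. Choose a surface that holds no more than about 10% and leaves flagellar activity intact, trying poly-HEMA if neither qualifies. Then film every sample at the same short interval after mating.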